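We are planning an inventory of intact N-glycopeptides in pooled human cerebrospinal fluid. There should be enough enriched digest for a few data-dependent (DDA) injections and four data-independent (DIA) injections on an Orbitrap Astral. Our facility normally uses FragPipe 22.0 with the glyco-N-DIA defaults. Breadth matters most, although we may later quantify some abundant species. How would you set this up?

DIA fragments whatever falls in each window, whether or not a library lists it. With narrow windows and precursor masses taken from MS1, those spectra can be searched directly.

That matters because your facility's workflow drops nearly half of the glycopeptide identifications when building a library from enriched pooled plasma on an Astral. In that setting, a direct Byonic search returns about twice the library's matches and four times those of DIA-Umpire with MSFragger. Your fluid may give different proportions, so start from the plasma recipe and check your own library.

1. Acquire the four DIA replicates over m/z 955–1655, using 3 Th windows and 30% normalized collision energy.
2. Search them directly in Byonic 5.5.2, replacing the plasma database with one covering cerebrospinal fluid proteins. Have it compute up to two precursors per scan from MS1. Allow 10 ppm for precursors and 20 ppm for fragments.
3. Filter every run to a 1% peptide false discovery rate, and keep matches present in at least two replicates.
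4. For important hits, examine the peptide-containing glycan fragments (Y ions) and the monoisotopic peak assignment, since the peptide filter does not validate glycans.

Keep any library results too. In plasma, Byonic misses about 40% of them, and its smaller database and different error control may explain some of its lead.

Before quantifying, collapse the DDA results and library to unique peptide-glycan pairs at matching confidence thresholds. One unproven idea is that export requires a UniMod identifier, so compare survival of similarly scoring pairs with and without one. If only unlisted glycans go missing, try an extended UniMod table or another builder and recheck. For other heavy losses, examine the export filters. If both groups mostly survive, keep the library.

Build the inventory from the direct search. Quantify the targets that the library detects in your DIA runs, and describe them as a subset.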